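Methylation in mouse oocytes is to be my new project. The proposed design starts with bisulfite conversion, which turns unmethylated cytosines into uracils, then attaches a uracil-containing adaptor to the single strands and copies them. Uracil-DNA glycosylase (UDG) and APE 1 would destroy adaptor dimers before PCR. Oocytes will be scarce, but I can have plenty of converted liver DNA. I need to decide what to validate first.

A quick approval based on clean gels and good mapping could miss a distorted methylation readout. In ancient DNA prepared by the single-stranded TACS-TOPO protocol, this dimer removal scheme erases the 3′ C-to-T signal that comes from sample uracils, even with copying done first. Yield and mapping remain normal there. Whether bisulfite libraries behave likewise is unsettled, but if they do, I could lose converted positions and overestimate methylation.

I'll take a liver library up to the digestion step, halve it, and add enzymes to one half. After shallow sequencing, I'll plot C-to-T inward from each end for both halves. I'll compare their yields too, since converted DNA is full of uracil.

Matching signal and yield mean I keep the digest. If signal is missing from both, I'll review trimming and compare an adaptor with dSpacer, a stable residue lacking a base, replacing its uracil. If only the treated half suffers, that adaptor without enzymes is the first thing I'll try, watching for dimers on a gel. The liver split goes ahead of any oocytes.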